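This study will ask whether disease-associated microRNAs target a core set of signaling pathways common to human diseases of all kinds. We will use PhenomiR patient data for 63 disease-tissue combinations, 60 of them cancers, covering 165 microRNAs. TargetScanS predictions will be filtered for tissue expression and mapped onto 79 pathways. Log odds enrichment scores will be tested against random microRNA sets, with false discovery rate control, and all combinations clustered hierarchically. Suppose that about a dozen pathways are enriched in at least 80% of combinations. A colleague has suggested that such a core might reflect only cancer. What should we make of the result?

I picture the cell that supplied each profile. In 60 of 63 combinations it comes from a cancer, where it keeps dividing, resists death and often lacks oxygen. Its microRNAs reflect that state, whichever organ it occupies. Waiting between excision and freezing adds stress, but mature microRNAs are fairly stable, so I expect it still looks like a tumour cell when measured. I have little reason to assume that a degenerating neuron or an inflamed joint cell shares its programme.

Could that imbalance decide the result? Reaching 80% takes 51 combinations, so a pathway can qualify while being absent from all three non-cancer conditions and nine cancers besides. Random microRNA sets and false discovery control test whether enrichment exceeds chance, but cannot show that it extends to diseases barely sampled. Even if the three exceptions cluster among the cancers, they cannot represent all other disorders.

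I think the colleague is right. I would report the dozen pathways as a predicted core shared across cancers, with generality to other diseases untested. I would show the three non-cancer results separately, and make the broader claim only after finding the same pathways in a substantial, varied set of non-cancer diseases analysed on their own.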